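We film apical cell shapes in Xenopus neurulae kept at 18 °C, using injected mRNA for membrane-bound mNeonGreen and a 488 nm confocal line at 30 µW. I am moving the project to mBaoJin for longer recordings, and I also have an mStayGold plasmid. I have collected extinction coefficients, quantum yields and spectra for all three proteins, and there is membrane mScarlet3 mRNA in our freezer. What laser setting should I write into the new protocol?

The usual calculation scales power by purified brightness at 488 nm, perhaps with a safety margin, but it ignores how much protein folds, matures and persists in the animal. Even with that margin, the answer can be twofold too low. With membrane-targeted, codon-optimised mRNA in day-old zebrafish, mStayGold merely equals mNeonGreen, mBaoJin is dimmer, and StayGold-E138D gives about half as much light. Frogs at 18 °C may rank them differently, so measure your own.

Give the three green constructs the same membrane tag and codon optimisation. Mix each with a fixed dose of your red mRNA, which corrects for uneven delivery. At the neurula stage, image about 20 embryos per construct, three fields each, without changing settings. Subtract each channel's laser-off background and calculate one average green/red ratio per embryo. Compare constructs using Kruskal–Wallis and Dunn's tests.

Below saturation, your setting is 30 µW × (mNeonGreen ratio ÷ candidate ratio). Keep 30 µW if they are indistinguishable. Confirm image quality, then compare fading from equal starting signals, because photostability is the reason to switch.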